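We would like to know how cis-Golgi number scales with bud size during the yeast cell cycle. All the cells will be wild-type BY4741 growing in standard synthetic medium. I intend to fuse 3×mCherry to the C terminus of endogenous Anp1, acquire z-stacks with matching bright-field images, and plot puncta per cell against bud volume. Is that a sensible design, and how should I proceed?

Yes, go ahead with Anp1. The concern with this marker arises in trafficking mutants. In ecm9Δ, limited evidence shows that it is hard to tag and reduced in purified Golgi, which is why mutant comparisons call for parallel tagging controls and an unrelated second marker. All your cells are wild type, and Anp1 accepts this very tag in that background.

1. Integrate the cassette and confirm both junctions by PCR.
2. Check that the tagged strain grows like its parent and shows the expected scattered cytoplasmic puncta.
3. Image log-phase cells with constant illumination and exposure, covering the full depth of mother and bud. Acquire each stack quickly, because cisternae move.
4. Use untagged cells to assess background, and apply one detection rule throughout. Count in three dimensions so that a punctum spanning adjacent slices is scored once.
5. Estimate bud volume from the bright-field outline, and plot mother and bud counts against it for independent cultures.

Your question needs no additional marker strains, so build the Anp1 fusion and start imaging.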